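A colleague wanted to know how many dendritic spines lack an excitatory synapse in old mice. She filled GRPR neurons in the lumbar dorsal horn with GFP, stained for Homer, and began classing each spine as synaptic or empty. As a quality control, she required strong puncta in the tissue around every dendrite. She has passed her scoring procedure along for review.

This procedure cannot establish that a spine is empty. Spines on GRPR neurons often bear PSD95-labelled sites with little or no visible Homer, so she could mistake an ordinary feature of the cell type for synapse loss. Her control would pass regardless, because surrounding synapses stain strongly. Measuring Homer1 mRNA would also reassure her falsely, as it is not lowered. The cause is unknown.

She should repeat the labelling with about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP plus 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl, including young adults for reference. After roughly 18 days, she should score spines for tagRFP, using only dendrites that express both vectors. Most young adult spines should be positive. Co-staining some sections will show how many tagged spines Homer would have misclassified.

Even tag-negative spines need cautious wording, because complete detection is unproven. PSD95 overexpression can also change synapses, so she should check for apposed glutamatergic boutons and compare spine density with age-matched, fill-only mice.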